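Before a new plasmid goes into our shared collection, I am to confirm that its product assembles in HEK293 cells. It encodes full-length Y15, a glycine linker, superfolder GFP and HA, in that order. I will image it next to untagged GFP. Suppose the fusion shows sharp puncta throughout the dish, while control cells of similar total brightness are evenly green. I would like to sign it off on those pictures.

Puncta arise when many fluorescent molecules collect into bodies brighter than the surrounding cytoplasm. Smaller assemblies blur into the background, so an evenly lit cell may hold either free protein or unresolved clusters. Tagged monomeric Azami-Green, for instance, clusters while looking diffuse. If my fusion looked like that, I would need anisotropy before calling it a failure.

In the case I am considering, though, the fusion has clear puncta and the untagged protein has none at similar expression. Hidden clusters could only add to the assembly I can already see. The matched control shows that this amount of GFP does not produce spots by itself. The weak assembly of constructs ending in Y15 is no concern either, because this one begins with it.

The ordinary imaging check will therefore do.

1. I will transfect the two plasmids in parallel and keep an untransfected well for background.
2. I will image them at the same time after transfection, using identical settings and avoiding saturated pixels.
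3. I will choose fields in transmitted light so that striking cells do not steer my selection.
4. I will subtract background and compare healthy cells over the same range of total fluorescence.
5. I will apply one definition of a punctum to both samples and record the fraction of cells containing them.
6. I will file representative images and acquisition settings with the plasmid map.

My entry will say that the fusion forms visible assemblies in HEK293 cells. It will make no claim about how much of the protein is assembled or whether the bodies are liquid, since I am not measuring those things.

With puncta in the fusion and none in equally bright controls, I will conclude that it assembles and approve the plasmid on the images.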